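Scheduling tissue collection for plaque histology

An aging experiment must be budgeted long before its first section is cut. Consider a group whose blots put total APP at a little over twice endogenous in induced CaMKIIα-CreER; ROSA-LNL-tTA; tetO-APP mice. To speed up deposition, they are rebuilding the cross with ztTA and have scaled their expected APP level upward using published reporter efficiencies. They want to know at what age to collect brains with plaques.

Expression through a Cre-to-tTA converter requires every step to work, so one converter's output cannot be scaled to predict another's. In this kind of cross, ztTA can give no detectable transgene despite its stronger promoter. The group should provisionally expect endogenous APP levels and no plaques. Because the evidence comes from one laboratory, they should blot a few induced triples for human APP, alongside a positive lysate, before scheduling anything. ROSA-LNL-tTA remains the better default, although its two- to threefold expression falls below the five- to tenfold typically needed for plaques within a year.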